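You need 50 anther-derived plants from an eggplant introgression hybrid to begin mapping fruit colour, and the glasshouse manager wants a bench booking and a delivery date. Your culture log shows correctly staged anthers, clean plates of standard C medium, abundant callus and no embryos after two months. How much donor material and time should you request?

**Likely cause.** C medium, with its 2,4-D and kinetin, drives some genotypes to callus only. A booking based on more of the same plates is unlikely to be filled, and callus frequency cannot predict plant numbers.

**Remedy.** Establish an embryo yield before committing. Prepare 2.2 g/L MS with vitamins, 15 g/L sucrose, 2 mg/L zeatin riboside and 7 g/L Gelrite. Run three sets of 15 staged anthers on it, with matching C medium controls. Give eight days at 35 °C in the dark, then 25 °C with 16 hours of diffuse light. Responsive material can give direct embryos in a month and seedlings in about six weeks. Evidence across families is lacking, so let this pilot decide.

**Booking.** Expect to lose a little over half of the normal embryos before they become established plants. For 50 plants, aim for about 125 embryos, and divide by your normal embryos per plated anther. A yield of 0.25 would require 500 anthers. Allow further time for acclimatisation, flow cytometry, marker checks and doubling of haploids.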